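A cleanup step biases a measurement when the waste contains a distinctive part of the target.

Soil minerals separated in dense salt solution are commonly rinsed before carbon analysis. Carbon leaves with the salt, probably as particles disperse and organic matter dissolves, so the mineral pool reads low, by different amounts in different soils.

The program FALCON-Phase sorts a genome into its parental copies, but trims sequence ends that fail to align. Those ends probably contain real differences, so the copies appear too similar and genes can seem to be missing.

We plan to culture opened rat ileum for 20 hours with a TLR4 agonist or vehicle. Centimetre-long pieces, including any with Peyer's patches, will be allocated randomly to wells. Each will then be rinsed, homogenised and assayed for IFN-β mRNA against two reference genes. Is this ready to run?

This harvest also retains only what stays attached, which may differ from what comes loose.

| Kept | Discarded |
|---|---|
| Washed minerals | Carbon in washings |
| Aligned sequence | Unmatched ends |
| Gut wall | Any detached villi |

Mouse ileum sheds villi overnight, and they can contain the whole detectable response. In rats, treat a false negative as a suspicion needing a pilot.

Match pieces by animal and patch status, since mouse villi from patch-bearing pieces can respond more strongly. Spin medium and rinses, initially at 500 × g for five minutes at 4 °C. Look for villi, and extract pellet and wall separately. If the pellet responds, collect it throughout the experiment.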